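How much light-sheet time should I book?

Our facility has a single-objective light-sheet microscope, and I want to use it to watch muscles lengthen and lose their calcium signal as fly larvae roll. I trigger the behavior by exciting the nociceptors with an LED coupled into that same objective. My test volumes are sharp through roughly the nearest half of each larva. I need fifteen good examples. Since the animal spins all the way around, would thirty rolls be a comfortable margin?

Book for about ninety, or change what you stimulate. Thirty rolls would probably give you only five or six examples.

Every muscle does pass the lens, but in a given roll they pass it at the same stage of their cycle, either shortening into the C-bend or relaxing out of it. Which stage you get is not a coin toss. Larvae roll toward the side receiving nociceptive input, and your LED lights the side you image. Expect contraction there in around 80% of rolls.

If you can get the flies, put the light-gated channel in the Goro command neurons instead. Driving the circuit downstream can give both views, though you will need to find the proportions yourself.

Either way, start with a short session and tally visible phase separately from rotation direction, since the 80% estimate has a narrow basis. Measure lengthening only in relaxing views, and do not count a muscle vanishing into the bend as relaxation. Moving the LED opposite the objective might reverse the bias, provided the imaging laser does not dominate activation, but that is untested.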